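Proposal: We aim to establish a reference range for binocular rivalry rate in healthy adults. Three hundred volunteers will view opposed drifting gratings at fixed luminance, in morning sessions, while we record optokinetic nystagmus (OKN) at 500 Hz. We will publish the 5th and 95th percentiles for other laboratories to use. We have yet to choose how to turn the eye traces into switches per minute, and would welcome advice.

Review: The product here is the two tails of a distribution of inferred counts. Counting errors can cancel in the middle of a range while persisting at its ends, because a fixed supply of false events outweighs the misses when true events are scarce, and proportional misses win when they are plentiful.

The lower percentile would then be set too high and the upper too low. Laboratories measuring more accurately would classify too many healthy people as abnormal.

OKN rates tend to show this inward bias, probably for that reason, although the evidence comes from a single detector. A correlation near 0.9 with reference counts does not exclude it, and a filter short enough to preserve brief percepts may not cure it.

I advise fixing one detector and calibrating it in a subset spanning the slowest to the fastest switchers. Collect reported rivalry and replay with physical reversals, counting reference switches only between different exclusive percepts. Fit measured rate = h × reference rate + f, checking the slope against replay. Transform rates by (measured − f)/h and verify them against the identity line in held-out volunteers. Publish raw and corrected percentiles, bootstrapping observers through the calibration as well as the final estimates.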